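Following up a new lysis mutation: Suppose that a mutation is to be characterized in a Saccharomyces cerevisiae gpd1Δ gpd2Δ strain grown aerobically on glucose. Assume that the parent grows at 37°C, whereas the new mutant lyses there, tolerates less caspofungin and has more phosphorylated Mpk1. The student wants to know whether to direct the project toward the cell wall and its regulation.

The genetic background determines which explanations need to be considered. In cells that make glycerol, these phenotypes can result from failure to release it. The established example is the S288c diploid lacking RGC1 and RGC2, in which retained glycerol causes lysis, caspofungin sensitivity and Mpk1 activation. For that reason, a new mutant ordinarily has its glycerol measured before its gene is assigned to wall biogenesis.

The present strain already lacks both GPD1 and GPD2. It cannot synthesize glycerol from glucose, so retention cannot account for phenotypes that appear in it. The deletions that would serve as the suppression test are already in place, and the cells lyse regardless. The student can go directly to a standard analysis of the wall.

1. Establish that the mutation is responsible. Introduce the wild-type gene on a low-copy plasmid, with an empty vector for comparison, and look for recovery of all three traits.

2. Use the gpd1Δ gpd2Δ parent as the reference throughout. Comparison with an ordinary wild type would confuse the effects of the background with those of the new mutation.

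3. Test osmotic support at 37°C. Include the parent at each sorbitol concentration, since cells unable to make glycerol tolerate high osmolarity poorly.

4. Compare digestibility. Wash cells grown at 30°C, dilute them in water to an A600 close to 0.7, and monitor the decline in 150 µg/ml Zymolyase 20T, keeping untreated suspensions as controls.

5. Quantify glucan, mannan and chitin to see whether a particular wall component is altered.

6. Examine genetic interactions with wall synthases and with the signaling components upstream of Mpk1. Together with composition, these help to separate a defect in assembly from a defect in its control.

The project should proceed on the wall and its regulation, starting with complementation and the composition measurements.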